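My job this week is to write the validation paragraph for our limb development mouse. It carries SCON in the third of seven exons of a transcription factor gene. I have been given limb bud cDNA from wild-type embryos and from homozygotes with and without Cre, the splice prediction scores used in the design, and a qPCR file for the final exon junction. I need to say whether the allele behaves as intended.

I cannot write that paragraph from these files. Prediction scores can miss the cassette donor joining exon 4, and the final junction is present whether or not that happens. Such splicing deletes the back portion of exon 3. If our locus is prone to it, I could see partial loss without Cre and essentially complete loss with Cre. Other groups' alleles have behaved inconsistently, and the frequency has not been established, so I need direct evidence.

My priority is qPCR from that back portion across into exon 4. I will express it and the final junction as 100 × 2^(−ΔΔCt) against wild type. A lower value at the new junction would suggest skipping. I will follow up with PCR from exon 2 to exons 4, 5 and 6, sequencing even the dim bands.

I also need the construct map. The portion's length must not divide by three, and its loss must bring an early stop, or I will recommend another insertion position. Finally, I will request a protein check and ask that limbs be scored in both wild-type and Cre-negative controls.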